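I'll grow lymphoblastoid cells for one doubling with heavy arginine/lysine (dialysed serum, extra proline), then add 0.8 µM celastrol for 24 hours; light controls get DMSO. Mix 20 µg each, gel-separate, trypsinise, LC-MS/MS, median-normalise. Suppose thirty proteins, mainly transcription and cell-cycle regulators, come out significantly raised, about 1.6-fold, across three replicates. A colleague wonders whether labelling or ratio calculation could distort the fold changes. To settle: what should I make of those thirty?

If these thirty turned out to be wrong despite three agreeing replicates, I would look for a bias shared by every run. Arginine conversion to proline is one candidate, but the extra proline should suppress it, and it would lower heavy signals anyway. Incomplete labelling is more serious, because one doubling falls far short of the usual five or six.

Assuming the cells stay in heavy medium during treatment, they get roughly two doublings in total, so a stable protein is about 75% heavy. Its remaining light fraction is counted as control. With equal mixing and no drug effect, its heavy-to-light ratio is 0.75 divided by 1.25, or 0.6. A short-lived protein is almost completely replaced, so its ratio is about 1.

Most detected proteins are fairly stable, so median normalisation resets roughly 0.6 to 1. That lifts the unchanged, short-lived protein to about 1.7, almost exactly the reported increase. If celastrol slows growth, the gap could be larger. Transcription and cell-cycle regulators are characteristically short-lived, so the artefact predicts both the size of the change and the kinds of protein affected, and it would recur in every replicate.

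I would therefore read the thirty as most likely reflecting fast turnover, with no good evidence yet of induction by celastrol. Your colleague is right. I would label for at least five or six doublings, confirm more than 97% incorporation in unmixed heavy lysate, and repeat with a label swap. A heavy DMSO versus light DMSO comparison on the original schedule should raise much the same proteins without any drug.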